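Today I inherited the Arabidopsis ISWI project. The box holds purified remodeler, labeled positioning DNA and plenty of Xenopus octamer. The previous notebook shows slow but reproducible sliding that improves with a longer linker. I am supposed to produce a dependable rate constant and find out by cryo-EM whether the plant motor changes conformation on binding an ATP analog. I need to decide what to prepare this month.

It is tempting to use up that octamer, but I would be measuring a plant enzyme on animal histones. Is the motor slow, or is the pairing slow? Yeast INO80 loses a factor of forty or fifty on Xenopus nucleosomes, and its structural response to nucleotide disappears from view. It still senses linker length normally, so the linker result in this notebook cannot settle my question. One remodeler is thin evidence for what mine will do, and I will have to measure it.

My main job, then, is to make Arabidopsis histones. INO80 needs its own H2A, H2B and H3 but tolerates Xenopus H4. I can borrow a frog histone only if the hybrid behaves like a small, all-plant batch.

After that I will put both octamers on the same DNA. I'll start with 10 nM nucleosomes and 40 nM enzyme for single turnover, and raise the enzyme to confirm saturation. I'll fit the remodeled fraction to y = p + (y0 − p)exp(−kt), taking y0 as the starting value and p as the endpoint, and compare the rate constants k.

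A reaction that is over by my first sample would disguise the gap. In that case I'll move everything to 10°C, or cut ATP from 1 mM to about 80 µM, treating both substrates alike.

If the rates disagree, I'll introduce plant H2A–H2B and plant H3 one at a time. Their fold effects should multiply to the full difference if they act independently and account for all of it.

Only then will I make grids, using matched nucleosomes with and without ADP/BeFx. I'll classify the merged particles, recover their original labels, and compare nucleotide occupancy, lobe closure, unwrapped DNA and accessory domain density. Sound particles with a faint domain stay in, as they might be activated, though faintness alone won't establish a mechanism. Any unchanged structure on frog histones will count as evidence about that substrate only.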